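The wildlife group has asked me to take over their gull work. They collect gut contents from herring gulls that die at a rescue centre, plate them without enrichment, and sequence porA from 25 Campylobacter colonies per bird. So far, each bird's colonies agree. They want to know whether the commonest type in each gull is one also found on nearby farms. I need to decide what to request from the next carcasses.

"Commonest" is a claim about the whole gut, and these colonies represent only what someone could lift singly. In chicken caeca, a type at around 20% of direct reads can provide every pick while other abundant types grow alongside it. I don't know whether gulls are the same, and even the poultry evidence is thin, but more colonies wouldn't settle it.

I'll request two things per bird: frozen, well-mixed contents and a harvest of the complete plate, smears included. Both get deep sequencing of the porA short variable region. That means bead beating the contents, diluting DNA from tenfold, and amplifying in triplicate with a high-fidelity enzyme. I want blanks and a mock mixture of gull isolates, since the primers may favour some types.

I'll filter exact variants for chimeras, stop codons and totals of ten reads or fewer, then check rarefaction and match depths. I'll rank types by direct reads and use the harvest for culturability. If an unpicked type at frequency p gives a minute (1 − p)^25, chance is a poor explanation. Meanwhile, their existing results show presence only.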